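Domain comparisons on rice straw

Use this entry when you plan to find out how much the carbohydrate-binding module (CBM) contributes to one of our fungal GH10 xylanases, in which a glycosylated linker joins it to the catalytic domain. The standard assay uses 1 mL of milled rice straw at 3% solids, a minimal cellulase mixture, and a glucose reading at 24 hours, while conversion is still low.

1. Produce full-length, domain-plus-linker and bare-domain proteins in one host. Keeping the linker can roughly quadruple the dose a truncation needs to double glucose release, inflating the CBM's apparent worth. Laboratories do not all see this, so check each enzyme.
2. Measure melting temperatures and incubate well below the lowest, since the bare domain can be about 5 °C less stable. If it is, try a few residues beyond the last helix, retaining them only if stability recovers.
3. Titrate each protein into fixed cellulases on straw, in replicate, from 0 to about 60 nmol per gram of glucan. Isolated xylan will not expose the penalty.
4. Interpolate equal-yield doses, D, at several targets with uncertainties, because dose ratios amplify modest yield differences.
5. Compute D(bare)/D(full-length) for the net benefit of CBM and linker, and D(domain plus linker)/D(bare) for the leftover linker's apparent effect. Neither control necessarily isolates the CBM itself.
6. Continue with either truncation when they coincide within error. Otherwise, record both.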